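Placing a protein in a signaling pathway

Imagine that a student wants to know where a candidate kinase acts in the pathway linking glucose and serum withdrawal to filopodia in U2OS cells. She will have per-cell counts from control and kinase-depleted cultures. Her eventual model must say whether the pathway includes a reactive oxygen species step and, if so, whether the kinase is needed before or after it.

The customary first move is to add a general antioxidant, such as propyl gallate, and erase the oxidant step from the model if the response survives. Here that produces the wrong pathway. Starved U2OS cells make still more filopodia with 20 µM propyl gallate, yet their starvation response depends on H₂O₂. The compound may convert extracellular superoxide into extra peroxide, although that explanation is unproven. Every later inference about the kinase would inherit the missing step.

Anchor the model by manipulating H₂O₂ directly. Starve control cells for two hours with and without 60 µg/mL catalase, which strongly reduces filopodia formation, and use heat-inactivated enzyme to control for protein. Then reproduce the response by giving fed cells 0.2 mM H₂O₂ for two hours.

Apply the same treatments to the depleted cultures. If depletion blocks the starvation response but spares induction by peroxide, place the kinase before H₂O₂ in the working model. If it blocks both, place it downstream or in a required parallel branch. If effective depletion blocks neither, move to another candidate.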